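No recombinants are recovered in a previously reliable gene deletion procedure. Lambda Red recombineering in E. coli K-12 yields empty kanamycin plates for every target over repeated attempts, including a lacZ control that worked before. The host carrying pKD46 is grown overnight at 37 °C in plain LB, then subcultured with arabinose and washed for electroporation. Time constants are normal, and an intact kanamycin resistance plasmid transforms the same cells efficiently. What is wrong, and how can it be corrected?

The 37 °C overnight is almost certainly curing pKD46, which has a temperature-sensitive origin and is not being selected. The cells remain electrocompetent but lack the Red functions needed to integrate linear DNA.

Restreak from the freezer, or retransform, and grow everything before electroporation at 30 °C with 100 µg/mL ampicillin. Dilute 1:100 with 10 mM L-arabinose and harvest at an OD600 of 0.4 to 0.6. Electroporate 100 to 300 ng of purified product, recover for one to two hours at 37 °C, and plate half on 25 µg/mL kanamycin. Leave the rest on the bench to plate next day.

To confirm, plate your old culture with and without ampicillin at 30 °C. If lacZ still fails with the plasmid retained, make fresh arabinose, checking it is the L isomer.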